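A receptor model that holds its ligand in the "wrong" pose looks like one to delete. Yet computational drug screening uses the emptied pocket, and an oddly shaped one possibly suits other active compounds better. Insisting on the crystal pose can eliminate the best model untested.

Cells engineered to express the self-repressing clock protein CRY1 can likewise look like failures. They may contain less total CRY1 than their parents, possibly through feedback, while repressing its targets more strongly. Screening for extra protein loses them.

Both filters demand a trait that some successes lack.

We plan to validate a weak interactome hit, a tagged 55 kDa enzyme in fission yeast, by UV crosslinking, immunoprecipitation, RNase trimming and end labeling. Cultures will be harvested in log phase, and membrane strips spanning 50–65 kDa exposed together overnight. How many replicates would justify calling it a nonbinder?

The strip also rejects candidates before anyone examines them.

| Case | Required trait | Possible loss |
|---|---|---|
| Models | Crystal pose | Useful pocket |
| Clones | Extra protein | Active repressor |
| Membrane | Expected mass | Minor RNA-binding form |

No number of replicates would suffice, because each discards the same regions. A weak hit can bind through a minor form that runs far from the main band. That rests on slight evidence, so here it is a suspicion to check before scheduling repeats.

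- Image a whole membrane, with no-UV, untagged and known-binder controls, then probe it for the tag at several exposures.
- Match labeled bands to tagged species, and normalize each to its own unsaturated tag signal.
- Unlike a rejected clone, an odd band can be created during extraction, even without UV. Before claiming a subpopulation, especially a faster one, check whether it grows in incubated lysate or fades with protease inhibitors.
- Record a blank main band as "binding unconfirmed", since bound RNA may label inefficiently.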